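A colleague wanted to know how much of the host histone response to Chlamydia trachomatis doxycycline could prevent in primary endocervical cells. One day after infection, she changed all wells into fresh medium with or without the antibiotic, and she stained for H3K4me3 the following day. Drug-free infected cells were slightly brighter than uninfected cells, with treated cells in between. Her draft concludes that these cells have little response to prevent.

Repeat the experiment with infected wells that are never disturbed. A day-one medium change can itself curb hypermethylation, so her control, although fairly matched, may understate the response. This happens in HeLa cells but needs checking in primary cultures, which she can do by comparing undisturbed wells with refed ones, each against uninfected partners. She should deliver doxycycline or solvent by mixing it into 100 µL of each well's spent medium and returning that. The response can be called small only if it is also small without refeeding.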